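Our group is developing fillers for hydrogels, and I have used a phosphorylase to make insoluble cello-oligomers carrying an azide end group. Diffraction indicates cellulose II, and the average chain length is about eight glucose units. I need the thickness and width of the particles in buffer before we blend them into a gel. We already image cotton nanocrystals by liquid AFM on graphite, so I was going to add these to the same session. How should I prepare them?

Image one batch on both mica and graphite before committing, because the support can change the apparent shape. Related p-nitrophenyl oligomers form rigid sheets on mica but soft, round, poorly tracked features on graphite, at deceptively similar heights. That evidence is limited and may not extend to your end group. Your cotton nanocrystals can stay on graphite.

For mica, spread 60 µL of a 4 mg/mL aqueous suspension over 1 cm² of freshly cleaved, untreated surface. Air-dry for 16 hours at room temperature, rinse with deionised water, and blow off droplets gently with carbon dioxide. Let a nail polish border set, then add 220 µL of 50 mM sodium acetate, pH 5.0. Treat the graphite identically. Tap at low force with a soft, sharp probe (about 0.25 N/m, 5 nm radius).

Judge the supports by whether trace matches retrace and outlines survive rescanning. Upright chains of eight units should give roughly 4 nm, but that alone cannot validate a width. Profile only isolated particles, and report the support and the drying, whose effect is unknown.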